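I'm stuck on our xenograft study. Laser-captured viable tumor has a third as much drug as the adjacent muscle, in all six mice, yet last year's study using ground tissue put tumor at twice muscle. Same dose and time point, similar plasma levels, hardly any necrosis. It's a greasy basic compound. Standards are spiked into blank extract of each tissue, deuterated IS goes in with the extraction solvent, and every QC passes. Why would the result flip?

My best bet is that the section workflow is losing more drug from tumor than from muscle. With a greasy base, recovery may differ enough to reverse the ranking in every mouse. Your QCs are spiked into extract, so they cannot reveal losses before or during extraction.

First grind the remaining tumor and muscle from these mice. For each tissue, calculate recovery as laser-captured over ground concentration, taking the geometric mean and confidence interval across mice. Tumor recovery would need to be about a sixth of muscle's to explain the whole flip. If the methods agree, look for a study difference. Also compare absolute concentrations between studies to see whether tumor fell or muscle rose.

If they disagree, I'd consider these causes in order:

- Drug may wash out or degrade on the slide. Fixation, staining, ethanol and xylene all strip lipophilic bases, and not necessarily equally from each tissue. If you use any, switch to dry, unstained sections guided by an adjacent H&E. Minimize time at room temperature.
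- Extraction may be incomplete. Bases bind acidic lipids and nucleic acids in cellular tumor, and the IS doesn't track that release. Sonicate in 80% methanol or acetonitrile with 1% formic acid.
- The muscle may not be comparable. Muscle bordering tumor can pick up drug during thawing, or directly from a nearby injection. Sample the opposite leg too.
- Both results may be real. Ground tumor includes the vascular rim and stroma, whereas you may have captured poorly perfused nests. Collect rim and center separately.

To locate a loss, assay serial whole tumor sections untreated, after your usual slide preparation, and after laser cutting, re-extracting each residue. A substantial second extract indicates poor extraction. If losses persist, divide each tissue's values by its own recovery and report them as scaled.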